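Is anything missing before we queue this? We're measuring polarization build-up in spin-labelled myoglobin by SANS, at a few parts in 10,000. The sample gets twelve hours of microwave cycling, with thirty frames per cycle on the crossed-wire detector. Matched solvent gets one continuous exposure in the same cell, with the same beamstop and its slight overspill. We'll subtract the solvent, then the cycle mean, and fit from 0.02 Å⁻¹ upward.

Yes, your control is recorded differently from your sample. A control can only remove an acquisition artefact if it goes through the acquisition that produces it. One with no time axis leaves every time-dependent error in place.

A crossed-wire detector's response can wobble with the framing by some 7 × 10⁻⁴, shifting in phase between rows, probably because of the readout. The overspill's wobble leaks along the wires into low Q. Neither of your subtractions touches it, so you could fit it as build-up and get the wrong amplitude and time constant.

Reduce the overspill, and queue the solvent with the sample's microwave cycle, trigger, thirty frames and geometry, for comparable statistics. Bring the two to one scale, remove the cycle mean from each, and subtract the solvent's time-dependent part before fitting. Don't normalize frames by the overspill either, as it can show a transmission change that never happened.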